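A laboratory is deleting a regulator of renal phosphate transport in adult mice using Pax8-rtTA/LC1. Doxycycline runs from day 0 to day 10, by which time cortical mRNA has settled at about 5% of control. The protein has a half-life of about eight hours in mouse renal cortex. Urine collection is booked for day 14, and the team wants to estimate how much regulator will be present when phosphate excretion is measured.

Protein abundance reflects synthesis from mRNA and removal. With first-order removal, dP/dt = sM − kP, where M is transcript abundance, s is the translation rate per transcript and k = ln(2)/h for half-life h.

Suppose mRNA drops to a fraction f of control. After a further time t, the fraction of protein remaining is

R = f + (1 − f) × 2^(−t/h).

The second term represents the excess left from before deletion. For a stable transporter in long-lived tubule cells, it can stay large for weeks. That is why such targets call for a wait of about five weeks and separate verification in cortex.

Here h is eight hours. Even if decay is counted only from day 10, twelve half-lives pass by day 14. The second term is then 0.95/4096, which is negligible. R is about 0.05, giving a depletion, 1 − R, of about 95%.

The protein has therefore caught up with its transcript. The team should collect on day 14 as booked, compare with identically treated littermates and run its normal confirmatory blot.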